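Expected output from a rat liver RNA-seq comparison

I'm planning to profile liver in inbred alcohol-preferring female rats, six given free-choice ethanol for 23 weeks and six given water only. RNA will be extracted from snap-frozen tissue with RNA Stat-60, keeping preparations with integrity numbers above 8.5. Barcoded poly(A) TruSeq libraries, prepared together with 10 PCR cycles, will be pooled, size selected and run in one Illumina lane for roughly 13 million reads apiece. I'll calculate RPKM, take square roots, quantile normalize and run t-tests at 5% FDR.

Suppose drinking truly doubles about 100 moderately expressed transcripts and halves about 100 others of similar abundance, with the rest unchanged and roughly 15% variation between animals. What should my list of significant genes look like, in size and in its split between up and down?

I'll start with whether the reads stretch far enough. Twelve libraries at 13 million need about 156 million reads, which is reasonable for a lane. Liver spends a large share on albumin and other abundant transcripts, but a moderately expressed gene should still receive roughly 100–500 reads. That gives counting noise of about 5–10%, which combines with 15% animal variation to give 16–18%. Counts would need to fall to a few tens before sampling seriously hurt, and ten PCR cycles should add little with normal RNA input.

With six rats per group, the standard error of the log ratio is then about 0.10, against a twofold effect of 0.69, so I expect t statistics near 7. Square roots give much the same result. If I test roughly 12,000 genes and find about 200, the 5% FDR cutoff is near p = 0.0008, or t of about 4.7 with ten degrees of freedom. Most true changes clear that comfortably. Halved genes have somewhat fewer reads, so I might lose a few more of those.

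Could normalization distort the split? RPKM is relative, so large changes in dominant transcripts would shift everything else. Here, though, 100 genes at about 300 reads gain 30,000 reads while the other 100 lose 15,000, a net change of about 0.1% of the library. Quantile normalization could flatten a widespread shift or changes at the extreme top, but these genes make up under 2% of the list and move both ways through a densely populated range, so their differences should survive.

I would expect roughly 200 significant genes, plausibly 180–215, split about evenly at around 100 up and 100 down. That should include about 90% or more of the true changes, along with roughly ten false positives.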